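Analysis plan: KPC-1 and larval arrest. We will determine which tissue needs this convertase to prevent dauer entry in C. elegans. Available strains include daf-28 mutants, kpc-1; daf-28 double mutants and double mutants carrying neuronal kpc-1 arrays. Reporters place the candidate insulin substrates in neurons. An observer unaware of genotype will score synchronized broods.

We will add intestinal and muscle lines, because convertases sometimes rescue from outside substrate-producing tissues, possibly through secretion. Intestine could match or surpass neurons. Rescue will equal (M − T)/(M − B), using dauer frequencies in non-transgenic siblings (M), transgenics (T) and daf-28 mutants (B).

We will call a tissue required only if removing its endogenous kpc-1 increases dauers in daf-28 animals, with single-copy rescue as confirmation.

Distant rescue will be tested without presuming it. Evidence is scant and inconsistent for unexplained reasons, and other convertase phenotypes recover only through particular neurons.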